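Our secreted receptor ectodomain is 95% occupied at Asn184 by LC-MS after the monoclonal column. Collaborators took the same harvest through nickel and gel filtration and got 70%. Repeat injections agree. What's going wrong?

My best bet is that your monoclonal prefers the form glycosylated at Asn184, so the column enriches it. This can happen even if Asn184 is far from the epitope, possibly because molecules lacking the glycan fold less well. Nickel capture is usually less sensitive to glycosylation, making 70% the likelier figure for the harvest. Repeat injections only show that each measurement is precise.

Run both purified preps through one lab's digest and analysis, side by side. If the gap persists, it comes from purification (1 or 3). If it closes, it is analytical (2).

1. The antibody is selecting. Pass the nickel prep over your column, well below capacity, and measure occupancy in the input, flow-through and eluate. Unoccupied protein accumulating in the flow-through confirms it. To describe what the cells secrete, switch to tag capture and gel filtration, since an antibody against another epitope may select too. If the antibody-purified protein is what you will use, 95% is the relevant number. Label each value with its purification route.

2. The assays differ. Glycopeptides and bare peptides ionise differently, and spontaneous deamidation can mimic occupancy after PNGase F. Use PNGase F in oxygen-18 water, include a no-enzyme control and integrate the same peptides.

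3. Their prep is selecting. Underglycosylated protein can aggregate or elute differently, so gel filtration pooling can shift the result. Measure the nickel eluate and fractions across the peak.

If it remains unclear, run concentrated harvest on a gel, digest a generous slice covering all glycoforms and measure the site by targeted MS. Keep your flow-through, since the missing form is probably there.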